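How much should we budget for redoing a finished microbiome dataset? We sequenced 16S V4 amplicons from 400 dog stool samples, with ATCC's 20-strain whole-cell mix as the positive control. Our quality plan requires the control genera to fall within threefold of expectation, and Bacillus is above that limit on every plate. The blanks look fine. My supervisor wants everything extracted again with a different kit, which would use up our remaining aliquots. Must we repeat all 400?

You may not need to repeat any. That control can return around five times its nominal Bacillus share with methods that recover other material well, and the excess lowers every other share. It cannot condemn your kit by itself.

First extract the ATCC mix and an independent supplier's whole-cell mock in duplicate, using your current kit and two alternatives. Include blanks and separate split stools from at least three dogs, and sequence matching DNA standards. For expected shares, weight cell fractions by 16S copy number and normalise them to 100%. Then compare by genus.

If all kits show the same severe ATCC distortion but recover the other mock within about threefold, report the anomaly and assess your kit on that other mock. Keep the dataset if differences between dogs also dwarf those between kits. If only your kit fails both mocks, budget for re-extraction. If everything fails, investigate shared steps such as PCR before spending any aliquots.

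This behaviour is not well characterised across lots, so check yours with Bacillus qPCR if possible.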